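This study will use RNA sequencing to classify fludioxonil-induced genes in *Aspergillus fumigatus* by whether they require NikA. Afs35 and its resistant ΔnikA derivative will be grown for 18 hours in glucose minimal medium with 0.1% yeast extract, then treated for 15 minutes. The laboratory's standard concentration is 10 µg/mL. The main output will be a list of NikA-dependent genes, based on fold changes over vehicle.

Libraries will cover vehicle, 0.1, 1 and 10 µg/mL in both strains. The standard concentration alone would risk misclassifying genes, because ΔnikA still partly induces the SakA targets *catA*, *dprA* and *dprB* there. At the two lower concentrations, only wild type induces them. Other genes may behave differently, so each will be assessed across the series, against its own strain's vehicle. Later samples will check for delayed induction. Where a gene responds in the mutant only at 10 µg/mL, dependence will be assigned from lower concentrations that still induce it in wild type.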